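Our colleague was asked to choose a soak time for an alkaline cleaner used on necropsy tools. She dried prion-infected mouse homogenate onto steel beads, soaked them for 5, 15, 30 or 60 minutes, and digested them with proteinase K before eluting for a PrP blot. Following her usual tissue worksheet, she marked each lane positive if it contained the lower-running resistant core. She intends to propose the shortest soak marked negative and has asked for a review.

The lanes need rescoring before any time is proposed. The worksheet assumes that resistant PrP always loses 6–8 kDa, but protein digested on a steel surface can remain at its undigested height and merely weaken. Her rule would mark such a lane negative and recommend too short a soak.

She should run infected and identically prepared uninfected beads, along with both free homogenates, with and without enzyme. Both bead types must show clear PrP when undigested. Digestion must erase the uninfected signals and produce the normal shift in infected homogenate. If uninfected beads keep any bands, she must titrate the protease until they clear.

With those controls satisfied, any PrP surviving on soaked infected beads is residual contamination, whatever its position. The candidate time is the shortest that leaves both the full-length and truncated regions blank, read alongside water and sodium hydroxide soaks. Unshifted survival is not established for every system, and her water control will show whether it occurs here. Claiming that the chosen soak removes infectivity would still require a bioassay.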